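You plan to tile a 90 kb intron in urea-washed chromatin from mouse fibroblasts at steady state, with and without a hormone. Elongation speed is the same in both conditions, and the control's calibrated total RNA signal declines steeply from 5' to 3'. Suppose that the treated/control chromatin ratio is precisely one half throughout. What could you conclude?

A summed signal can mislead when its components oppose each other. An inhibitor of DNA uptake, for instance, can raise total cellular DNA uptake, probably because leakage into other cells masks inhibition. Here, retained excised introns might offset the nascent gradient and disguise faster splicing as reduced initiation.

That requires those introns to be degraded slowly relative to elongation. However, total RNA includes all of them and still declines steeply. Chromatin can retain no more than all, so cancellation is excluded, as expected for a typical long mammalian intron.

The usual interpretation therefore holds. Faster splicing would have lowered the ratio most at the 3' end. A uniform halving supports roughly halved productive initiation, with no detectable splicing change.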